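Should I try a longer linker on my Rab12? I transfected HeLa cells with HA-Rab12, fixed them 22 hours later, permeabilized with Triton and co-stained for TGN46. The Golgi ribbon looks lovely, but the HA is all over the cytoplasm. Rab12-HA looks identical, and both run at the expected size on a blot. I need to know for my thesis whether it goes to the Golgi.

Hold off on cloning. With either tag position, excess cytosolic Rab12 masks the Golgi pool, and Triton can't remove it once it's crosslinked. Wash it out before you fix. Rinse live cells in cold 110 mM potassium acetate, 20 mM HEPES (pH 7.2) and 2 mM magnesium acetate. Open the plasma membrane with 40 µg/mL digitonin in that buffer for 5 minutes on ice. Rinse, soak for 5 minutes in 5× buffer, rinse in 1×, then fix. People report mixed outcomes, so compare with an unextracted coverslip and confirm that your ribbon survives.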